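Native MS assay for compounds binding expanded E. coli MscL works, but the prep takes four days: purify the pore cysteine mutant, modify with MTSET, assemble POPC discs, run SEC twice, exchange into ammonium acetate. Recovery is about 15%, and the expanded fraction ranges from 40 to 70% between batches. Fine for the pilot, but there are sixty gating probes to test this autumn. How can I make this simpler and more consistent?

First, spend one small prep on wild-type channel in DSPC discs, which could replace the modification. This long, high-melting lipid favors expanded E. coli MscL, possibly because underfilled discs generate tension, whereas DMPC and DOPC discs leave it closed. Dissolve DSPC in 20 mM cholate with 0.05% DDM and mix His-tagged channel, untagged MSP1D1 and lipid at 1:1:80. Incubate for 40 minutes at room temperature, add Bio-Beads overnight at 4 °C, recover by nickel affinity and exchange into ammonium acetate. Warming or extra lipid might weaken the effect.

Expect a mixture of partly open states, and check native MS performance against your MTSET standard. Switch if expansion is reproducible and your pilot compounds bind comparably, since you would also gain an unmodified pore.

Otherwise, keep the validated chemistry and shorten the prep. Your likeliest source of variation is incomplete or reversed MTSET labeling, so compare denatured subunit masses from your best and worst batches. If they match, look at lipid loading instead.

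Label during the affinity step. Wash out all reductant, then apply 2 mM MTSET twice for 15 minutes at about pH 7. Dissolve each portion immediately before use, because it hydrolyzes within minutes. Aim for over 90% modification, assemble overnight at a fixed lipid ratio, and run one SEC directly into 200 mM ammonium acetate. That should take about two days and removes two lossy steps.

Either way, make one pooled batch for all sixty probes. Check that the expanded fraction survives a freeze and thaw, then flash-freeze single-use aliquots. If it needs glycerol, remove that with a spin column on the day.

A gain-of-function substitution such as G22N is another alternative if labeling stays erratic, because every subunit carries it. Expect toxicity, so use tight repression and a short induction. Adding 10 to 30 mol% lyso-PC may also help, though opening in liposomes doesn't guarantee expansion in discs. If assembly causes most of your losses, try labeled channel directly in C8E4 or LDAO, again checking expansion and binding.

For the screen, pool four or five probes with resolvable masses, keep DMSO constant at 1% or less, and retest hits individually against expanded and closed channels. Include a reference binder daily to catch drift. If you keep MTSET, test thiol-containing probes separately because they can strip the label, and treat cationic nonbinders cautiously because its charge may repel them.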